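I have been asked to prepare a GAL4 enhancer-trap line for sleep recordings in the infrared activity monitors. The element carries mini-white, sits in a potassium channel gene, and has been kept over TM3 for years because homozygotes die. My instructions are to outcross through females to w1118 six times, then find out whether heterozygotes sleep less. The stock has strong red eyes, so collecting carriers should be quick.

Years over a balancer could have preserved a second insertion that outcrossing will release. That strong red might belong to it, as in jeb[k05644], where the real allele is orange. I'll breed every shade separately, test the founders by PCR across the element's junction with my gene, and retest once a positive line gives one shade. The precedent is a single stock, so paleness proves nothing. Nor does lethality, which both insertions can share. Even altered mRNA could mislead me: a wrong line can rise by a third while true carriers drop only a quarter.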